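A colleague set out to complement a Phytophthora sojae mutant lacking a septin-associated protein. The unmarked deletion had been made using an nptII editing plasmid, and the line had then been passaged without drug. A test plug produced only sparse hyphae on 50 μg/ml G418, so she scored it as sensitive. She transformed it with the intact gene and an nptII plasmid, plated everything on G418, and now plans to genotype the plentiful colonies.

Those sparse hyphae should have disqualified the recipient. They suggest incompletely silenced nptII, so many colonies may be false positives. Using G418 twice is reasonable, because fresh nptII works when the old copy is present but fully silent. She should subculture several mutants without drug until one shows neither growth on G418 nor nptII transcript by RT-PCR, checked against actin and a resistant line. Since the supporting evidence is slim, she must also see its no-plasmid protoplasts regenerate well without drug and leave G418 plates empty. She can then repeat the transformation.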